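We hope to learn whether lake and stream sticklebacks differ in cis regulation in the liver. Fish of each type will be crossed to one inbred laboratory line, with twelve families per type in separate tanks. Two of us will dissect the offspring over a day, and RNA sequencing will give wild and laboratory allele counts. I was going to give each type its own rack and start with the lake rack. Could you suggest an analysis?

Start with the racks, since your schedule ties fish type to dissection time and housing. Anything affecting the alleles unequally stays in their ratio. Collection order is known to matter for hundreds of genes, though a small minority, in leaves of maize hybrids outdoors. That doesn't establish it for fish liver, so design your experiment to find out.

1. Place lake and stream tanks in neighbouring pairs within randomised shelf blocks.
2. Dissect in tank order, each of you handling both types. Log order, time, dissector and position.
3. Apply reference-bias filters, then plot type against order and position to check overlap.
4. Model each gene's log2(wild/laboratory) on type, block, dissector and a cubic of order within dissector, with family as a random effect. Weight ratios by their expected counting precision.
5. Report the numbers of genes associated with order and with type.

Accept differences that survive as evidence of cis divergence in liver under your rearing conditions. If you finish the lake fish first, treat the result as confounded and repeat with the types interleaved.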